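Blisters rise on the membranes of BeHAPe cells, a human line used for electrical recording, when you pipette them hard or resuspend them in fresh medium. The recording electrode then struggles to seal. Their fragility probably comes from a stray mutation, but ordinary preparation brings it out.

Now consider tissue separated into cells on ice for RNA sequencing. The cold is meant to hold everything still, yet the cells can switch on stress genes, which then pass for native expression. In both cases, getting cells ready changes what we find.

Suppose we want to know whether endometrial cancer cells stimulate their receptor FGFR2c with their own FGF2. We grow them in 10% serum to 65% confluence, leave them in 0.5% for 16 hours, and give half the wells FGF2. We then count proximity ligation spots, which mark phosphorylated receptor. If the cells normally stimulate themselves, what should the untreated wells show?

Those wells have had a treatment too. The night in low serum corresponds to the pipetting or the cold digestion, and ligand production is what might respond. Neither example tells us the direction. That has to be learned from these cells, in which FGF2 can fall, probably taking basal phosphorylation down with it. We may see few spots beside a bright positive control, and wrongly dismiss the loop.

Starvation can thus hide self-stimulation while sparing the response to added ligand. The evidence comes from one line, and other labs see FGF loops persist in other cells, so check. Keep your main wells in fresh 10% serum for those 16 hours, starve a parallel set, and measure both phosphorylation and the cells' own FGF2 in each.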